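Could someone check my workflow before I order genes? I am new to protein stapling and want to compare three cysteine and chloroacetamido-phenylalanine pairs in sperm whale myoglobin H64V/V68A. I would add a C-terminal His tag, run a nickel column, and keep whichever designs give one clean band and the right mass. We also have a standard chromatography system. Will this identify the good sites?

**Best answer:** It could miss some. With a His tag and nickel purification, these proteins can emerge as dimers and larger species even when the site is good. The evidence is modest, and whether the tag, the buffer pH or something else is responsible remains open. Fortunately, myoglobin needs no tag.

Express with 2 mM of your amino acid in the culture. Break the cells in 20 mM potassium phosphate with 10 mM NaCl at pH 6.0, apply the cleared lysate to SP Sepharose Fast Flow, and run a 60-minute linear gradient to 500 mM NaCl at 1 mL/min. Concentrate using a 10 kDa filter, leave overnight at about pH 8.5, then transfer into 50 mM potassium phosphate, pH 7.0. The overnight step could help closure or add dimer, so compare with and without it before skipping it.

Expect mainly monomer, with roughly a quarter dimer for some constructs. Look for the 36 Da loss, and keep running gels, since a clean spectrum can miss dimer. Order all three genes without the tag.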